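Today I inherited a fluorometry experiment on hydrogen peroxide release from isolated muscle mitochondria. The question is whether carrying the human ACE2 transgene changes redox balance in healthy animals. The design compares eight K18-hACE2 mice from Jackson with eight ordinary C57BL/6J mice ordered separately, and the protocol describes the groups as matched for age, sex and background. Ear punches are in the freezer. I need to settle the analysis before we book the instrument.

The claim of matched backgrounds rests on a label. Ordinary C57BL/6J mice lack functional NNT, which supplies NADPH for mitochondrial peroxide removal. K18-hACE2 started on C57BL/6J × SJL/J, so some or all of my transgenics could have intact Nnt. I could mistake that difference for a transgene effect. There is too little evidence to say how common the allele is in current stock, so I have to test these particular animals.

I will run PCR distinguishing both alleles on all sixteen punches, then lay out genotype against group. If Nnt varies independently of the transgene, I can include it as a covariate. If every transgenic is a carrier and every control is deficient, no adjustment can separate the two. I would report the confounding and ask for littermate controls.

Those littermates would need typing too, even after backcrossing, unless both parents were verified homozygotes. If all sixteen current mice prove homozygous for the deletion, I can call them matched at Nnt, although that would not establish a pure C57BL/6J background.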